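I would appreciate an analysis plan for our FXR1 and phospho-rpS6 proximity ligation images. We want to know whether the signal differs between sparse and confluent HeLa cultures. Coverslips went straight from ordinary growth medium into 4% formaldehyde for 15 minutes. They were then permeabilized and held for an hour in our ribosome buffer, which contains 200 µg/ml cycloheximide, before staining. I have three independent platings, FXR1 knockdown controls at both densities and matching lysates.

Proximity dots record which molecules were neighbors at the moment of fixation. That is why treatment of living cells matters. Emetine, or an hour of cycloheximide at 200 µg/ml, can reduce a regulator's signal with ribosomes while inducing eIF2α phosphorylation, a mark of arrested initiation. Your cells met cycloheximide only after they were crosslinked and permeabilized, when there was no translation left to disturb. You can analyze the images in the standard way.

1. Confirm that both densities were imaged with the same settings, and mask the file names before counting.

2. Outline the cells and apply one dot detection threshold throughout. Inspect some outlines by eye, especially in confluent fields, and check that dots are distinct enough to count.

3. Calculate mean dots per cell for each condition within each plating.

4. Subtract the knockdown mean at the matching density. This gives the specific signal for sparse cells and for confluent cells.

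5. For each plating, calculate (confluent − confluent knockdown)/(sparse − sparse knockdown). A value below one means less specific signal per cell at confluence. Crowded cells are often smaller, so examine cell size as well.

6. Plot all three ratios and report their geometric mean, with a confidence interval calculated on the log scale. The platings are your replicates, since cells sharing a coverslip are not independent.

7. Blot your lysates for FXR1, phospho-rpS6 and total rpS6. This is the main check on interpretation, because density can alter rpS6 phosphorylation and dot counts depend on how much of each epitope is present.

If the dots change while the epitopes hold steady, report a density-dependent difference in proximity between FXR1 and phospho-rpS6. If they change together, say that abundance may explain the difference. Describe the buffer in your methods as you used it. It gives you no reason to repeat the experiment.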